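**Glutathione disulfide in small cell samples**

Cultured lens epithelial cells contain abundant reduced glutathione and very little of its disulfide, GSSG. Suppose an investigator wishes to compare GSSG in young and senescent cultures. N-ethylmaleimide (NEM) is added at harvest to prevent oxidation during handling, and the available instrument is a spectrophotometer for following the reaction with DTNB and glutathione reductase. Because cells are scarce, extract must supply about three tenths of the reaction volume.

In such an assay, the solvent chosen to remove NEM largely determines sensitivity. NEM has to go because it inhibits the reductase, yet a separated aqueous layer still holds dissolved solvent, and this appears to inhibit the enzyme as well. The traditional choice, dichloromethane, forfeits roughly half the rate. Chloroform forfeits somewhat more, and ethyl acetate nearly all. Against untreated standards, dichloromethane extracts therefore read about twofold low. Treating standards alike restores accuracy, but the signal remains weak.

The preferred solvent is 1-octanol. It takes up NEM while scarcely dissolving in water, and it sacrifices only about 5% of the rate.

1. Lyse the cells promptly in hypotonic buffer containing 2–2.5 mM NEM. Allow two minutes, add trichloroacetic acid to 1.5–2% and pellet the protein.
2. Combine 150 µL of the clear liquid with 750 µL of octanol. Shake for two minutes, centrifuge for 30 seconds at 10,000 × g and draw off the floating solvent.
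3. Repeat twice with fresh octanol. The NEM remaining is about 0.2³, or 0.8%, and no evaporation is required.
4. Transfer the lower phase to 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base. Verify neutralization with a cell-free extract.
5. Bring DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL and measure absorbance at 412 nm for two minutes.
6. Calculate GSSG as (sample slope − blank slope)/calibration slope, using standards carried through the whole procedure. Correct for dilution and express the result per cell.

Temperature must be uniform, since one degree shifts the rate by several percent, and each enzyme lot needs a linearity check. These conditions were developed for blood, so precision and recovery of added GSSG should be established for the cells. Solvent choice should matter less for extracts rich enough to be greatly diluted.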